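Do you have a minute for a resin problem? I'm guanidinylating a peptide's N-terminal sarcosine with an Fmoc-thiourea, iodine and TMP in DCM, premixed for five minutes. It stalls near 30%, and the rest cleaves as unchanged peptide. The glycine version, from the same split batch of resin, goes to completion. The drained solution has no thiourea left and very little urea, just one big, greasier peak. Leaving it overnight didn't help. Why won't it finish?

Most likely the TMP is consuming your activated thiourea. Iodine generates the carbodiimide, and TMP, hindered as it is, can add to give a greasy, dead-end guanidine. Glycine captures the carbodiimide fast enough, but sarcosine is slower, and the premix gives TMP a head start. Overnight can't help once the reagent is gone.

Check that peak by LC-MS. The TMP adduct will be 107 heavier than your thiourea, and should also form without resin. If it's 34 lighter instead, it's surviving carbodiimide, and you need a more concentrated coupling or better swelling.

For the next attempt:

- Swap TMP for N-ethylmorpholine, a mild tertiary base that can't form a stable adduct. Be generous, since a large excess helps the yield and leaves Fmoc intact. It suits morpholino amines, but sarcosine may differ, so try a little resin first. Pentamethylpiperidine or DIPEA are other options, although iodine oxidises DIPEA more readily.
- Skip the premix. To the resin swollen in DCM, add 3 eq of iodine, then 30 to 60 eq of N-ethylmorpholine as a starting point, and 3 eq of thiourea last. Run two fresh couplings of about an hour each.
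- If it still stalls, use 3 to 5 eq each of thiourea, EDC hydrochloride and DIPEA in DCM or DCM/DMF for a few hours, and repeat.

Your stalled resin should be recoverable, since the remaining peptide is unchanged. Wash it well and recouple before any capping or piperidine treatment. Follow progress with chloranil and a test cleavage, as the Kaiser test is unreliable for sarcosine.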